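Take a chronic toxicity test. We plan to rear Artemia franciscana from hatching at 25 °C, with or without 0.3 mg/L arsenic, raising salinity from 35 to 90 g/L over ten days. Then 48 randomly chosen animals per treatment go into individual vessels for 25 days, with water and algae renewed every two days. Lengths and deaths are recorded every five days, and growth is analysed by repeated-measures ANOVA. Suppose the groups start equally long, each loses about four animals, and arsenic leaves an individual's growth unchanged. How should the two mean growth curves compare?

We should see two curves that rise together and overlap within sampling error, with no real treatment effect or treatment-by-time interaction. The groups begin at the same length, share the same salinity and feeding, and contain individuals that grow at the same rate on average.

We might wonder whether arsenic could kill the smaller animals and so lift the survivors' mean without making any of them grow faster. That needs substantial mortality, though, and we lose only about four of 48. Even if the arsenic deaths were exactly the four smallest animals and the control deaths were random, the mean would rise by only roughly 0.17 standard deviations, assuming normally distributed lengths. With a standard deviation of, say, 1 mm, that is under 0.2 mm, and less than the standard error of the difference between groups, which is roughly 0.21 mm. Any realistic selection would be weaker still.

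We therefore expect about 44 complete records per treatment, tracing essentially the same growth curve over the 25 days.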